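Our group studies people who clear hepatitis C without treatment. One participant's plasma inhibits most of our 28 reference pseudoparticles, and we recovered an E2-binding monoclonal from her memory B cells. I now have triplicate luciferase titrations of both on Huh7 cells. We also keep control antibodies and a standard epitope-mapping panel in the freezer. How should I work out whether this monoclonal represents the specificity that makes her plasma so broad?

Plot every antibody curve and see where it levels off before you choose a potency measure. Some antibodies neutralize only a portion of the particles even at saturation. A curve that settles at 40% has no IC50, and extra antibody will not supply one. The customary IC50 comparison would label that strain resistant and could falsely suggest that other specificities explain her plasma.

1. Fit percent inhibition as y = T/[1 + (m/c)^h], where c is concentration, m is the midpoint and h is the slope. Let the plateau T float. If responding curves approach 100%, retain IC50. If several end near or below 50%, move the entire panel to IC20.

2. Compute IC20 = m × [20/(T − 20)]^(1/h). This refers to 20% absolute inhibition, so check that your software is not reporting a fifth of the fitted maximum. A strain is sensitive when T exceeds 20 and inhibition reaches 20% by your top concentration, reproducibly and with dose dependence.

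3. Test the threshold on the same strains at the same concentrations. An irrelevant antibody should give no IC20s, and weak neutralizers should not turn broad. If noise carries controls over the line, lift it above their scatter. Never adjust it to improve the match with plasma.

4. Fix a plasma criterion, such as ID50 above 100, and tabulate shared and discordant calls. Calculate Spearman's correlation between IC20 and ID50, giving resistant strains the same least potent rank. A common specificity predicts substantial overlap and a strongly negative value.

5. Report maximum inhibition for each strain and breadth at IC20, IC50 and IC80. Poor IC50 coverage alone does not overturn a match.

6. Use your mapping panel to check that variants resistant to the monoclonal also lose plasma sensitivity.

Support for this approach is thin and comes from HIV-1, so your controls and mapping must justify it for hepatitis C. An antibody that stops below 50% cannot itself produce her ID50s. More potent lineage relatives might, but that remains a hypothesis until you isolate them. Breadth at IC20 does not demonstrate protection.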